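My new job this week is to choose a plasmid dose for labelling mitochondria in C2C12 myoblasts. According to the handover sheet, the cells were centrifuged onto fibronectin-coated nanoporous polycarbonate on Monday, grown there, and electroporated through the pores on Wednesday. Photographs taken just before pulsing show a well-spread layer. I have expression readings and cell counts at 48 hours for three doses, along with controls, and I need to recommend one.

Uptake through nanopores appears to depend on how tightly cells have sealed over them when the pulse arrives. That would worry me if only minutes separated spinning from pulsing, when polycarbonate can deliver very little and alumina can help greatly. These myoblasts had two days on fibronectin and had visibly spread, so the surface can stay as it is. I will read the dose series normally, multiply each expressing fraction by its absolute cell count, and recommend the dose that gives the most expressing cells.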